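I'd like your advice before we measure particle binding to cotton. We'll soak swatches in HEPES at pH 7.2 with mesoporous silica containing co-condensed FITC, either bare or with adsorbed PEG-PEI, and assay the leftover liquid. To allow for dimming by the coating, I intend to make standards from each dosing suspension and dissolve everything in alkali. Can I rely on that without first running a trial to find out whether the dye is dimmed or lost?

Yes. The coating lowers brightness about 5 to 20 times in that buffer, which would make a shared bare curve exaggerate binding. Your separate standards measure each formulation's actual brightness, whether dye was dimmed or lost during coating.

Dilute each dosing suspension in the soaking medium. Give samples, standards and blanks one volume of 10 M NaOH per nine volumes, rock overnight, and read together at 490 nm excitation and 520 nm emission. Divide each blank-subtracted reading by its own formulation's slope, then calculate binding from the fall in concentration.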